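A row of tubes of coated beads can stay stubbornly milky after you add a short polymer to clump them. Doses scaled from long polymers, treating the beads as hard spheres, are far too low, possibly because small coils enter the soft coating.

Cell biologists meet something similar. A cholesterol transporter responsible for much of the export from macrophages into human serum contributes little with mouse serum, which may contain less of its acceptor. In each case, a local property has been mistaken for a constant.

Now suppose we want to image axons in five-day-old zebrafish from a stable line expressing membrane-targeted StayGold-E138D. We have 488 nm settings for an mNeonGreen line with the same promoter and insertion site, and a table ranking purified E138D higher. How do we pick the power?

Again our number belongs to one class of sample, and will pull our expectations toward it. The table is our hard sphere or our human serum. It omits how much working protein a neuron holds, so we might underexpose and lose fine branches.

In day-old, mRNA-injected embryos, E138D is more photostable than mNeonGreen but about half as bright. The reason is unknown, and older transgenics could rank differently. So cross both lines to one membrane-mScarlet3 reference line and image about 20 larvae each at identical settings. Subtract backgrounds, and express E138D's green/red ratio as a fraction of mNeonGreen's. Divide the old power by that fraction, and check that the branches are visible.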